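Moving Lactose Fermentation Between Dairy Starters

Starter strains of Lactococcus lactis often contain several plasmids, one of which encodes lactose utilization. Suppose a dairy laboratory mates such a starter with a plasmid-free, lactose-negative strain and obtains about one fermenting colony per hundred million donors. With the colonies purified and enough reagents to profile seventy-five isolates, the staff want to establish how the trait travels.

Profile twenty-five isolates from each of three unrelated, counterselectable recipients, mated with the same donor cultures. Such scarce transfer may involve rearranged plasmids, and the recipient can decide which are recovered, so deeper sampling of one strain can miss entire routes. Even recA⁻ laboratory E. coli strains can differ. Reports conflict, however, so check in lactococci by comparing recipients.

Next, transform each product into one plasmid-free host and mate again, using a common recipient and the original one. Much higher transfer suggests a rare rearrangement followed by efficient conjugation. None suggests helper dependence.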